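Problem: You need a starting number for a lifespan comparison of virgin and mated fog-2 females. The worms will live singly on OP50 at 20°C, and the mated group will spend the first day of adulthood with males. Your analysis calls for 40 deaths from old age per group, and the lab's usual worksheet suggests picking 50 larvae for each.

Solution: Divide the required deaths by 0.40–0.45, giving about 90–100 females per group, plus extras for failed matings. Fifty would yield only about 20 usable deaths. Over half of virgins can be lost to vulval rupture, in which the intestine protrudes through the vulva, whereas very few dry out on the wall. Brief mating nearly eliminates rupture, but about half of mated females then die from larvae hatching inside them. Results differ between laboratories, so check these rates by recording each loss and its cause in a pilot followed until death.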